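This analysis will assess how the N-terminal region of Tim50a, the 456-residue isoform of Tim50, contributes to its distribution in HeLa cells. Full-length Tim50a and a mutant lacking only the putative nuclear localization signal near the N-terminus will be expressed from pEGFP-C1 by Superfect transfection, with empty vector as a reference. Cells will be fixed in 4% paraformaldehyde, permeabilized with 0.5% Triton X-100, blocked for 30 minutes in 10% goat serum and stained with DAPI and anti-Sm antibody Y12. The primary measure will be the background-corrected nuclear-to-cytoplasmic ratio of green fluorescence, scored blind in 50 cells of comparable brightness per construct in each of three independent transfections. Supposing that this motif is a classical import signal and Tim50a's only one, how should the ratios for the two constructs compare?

I start with size, because deleting an import signal only shows clearly if the protein cannot easily enter the nucleus anyway. A 456-residue protein is roughly 50 kDa, and EGFP brings the fusion to about 77 kDa. Passive passage through nuclear pores should be slow at that size, so strong nuclear accumulation should depend on active import.

I wonder whether the bulky tag could distort targeting. With pEGFP-C1, GFP sits at the N-terminus, near the motif. To erase the difference between constructs, it would have to hide the signal almost completely. Classical signals work at internal positions as long as they are exposed, and GFP folds as a separate domain, so that seems unlikely. An N-terminal tag could block a mitochondrial presequence, which matters for a Tim50 relative, but Tim50a's extension already puts that sequence in an internal position. Both constructs also carry the same tag. I would be cautious about assigning the mutant's exact cytoplasmic location to the untagged protein, but the import comparison holds.

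I also consider whether the mutant could enter with a binding partner, or be retained when the nucleus reforms after mitosis. Either could leave some nuclear fluorescence. To abolish the contrast, though, these routes would have to rival direct import, and nothing given suggests they do.

I therefore expect full-length Tim50a to have a clearly higher nuclear-to-cytoplasmic ratio, well above 1, and the deletion mutant to be mainly cytoplasmic, with a ratio probably below 1. Free EGFP, at about 27 kDa, should equilibrate and give a ratio near or slightly above 1, placing it between the two. That result would support the motif being needed for efficient nuclear accumulation of Tim50a.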